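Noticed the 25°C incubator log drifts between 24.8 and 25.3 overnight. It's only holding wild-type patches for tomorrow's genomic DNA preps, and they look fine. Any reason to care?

No, that's normal for an incubator. A range of 24.8 to 25.3°C reflects ordinary thermostat cycling and overnight changes in the room, and the agar will vary even less than the air around the probe. Wild-type yeast grows happily well either side of that, so it won't affect your DNA yield or quality. Leave the settings alone and do the preps tomorrow as planned.

If the patches are already thick, or the preps slip by a few days, wrap the plates and keep them at 4°C. When you harvest, a match-head of cells is plenty for a quick PCR-grade prep. Try not to scrape up any agar, since it can inhibit PCR.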